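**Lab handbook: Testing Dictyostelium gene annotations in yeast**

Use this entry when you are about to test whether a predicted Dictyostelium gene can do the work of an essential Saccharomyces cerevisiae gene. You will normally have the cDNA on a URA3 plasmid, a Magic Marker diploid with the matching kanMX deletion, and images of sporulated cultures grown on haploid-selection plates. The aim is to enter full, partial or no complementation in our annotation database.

Dissect tetrads from the ordinary heterozygote before entering "no complementation". For genes from some sources, selection plating can miss roughly a third of rescues, including partial and native-gene rescue, so take the precaution with ours.

1. Compare plating and dissection on a few negatives, also trying heavier plating and longer incubation. Labs do not all get the same outcome, so our own strains must decide.
2. Dissect every negative unless a plating condition matches the tetrads and native controls pass. If one does, use it and reserve dissection for important negatives.
3. Include empty vector and the native gene. The first should leave at most two survivors per tetrad, and the second shows that rescue is detectable.
4. Dissect on nonselective medium and keep plates about a week, so that wild-type spores and slow growers both appear.
5. Count spores that resist G418 and fail on 5-FOA, even small or third survivors, since they carry the deletion and need the plasmid.
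6. Enter "full" if rescued colonies match the native control and "partial" if they are consistently smaller. Enter "no complementation" only when both controls behave, many wild-type spores inherit the construct and grow without uracil, and no deletion spore is rescued.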